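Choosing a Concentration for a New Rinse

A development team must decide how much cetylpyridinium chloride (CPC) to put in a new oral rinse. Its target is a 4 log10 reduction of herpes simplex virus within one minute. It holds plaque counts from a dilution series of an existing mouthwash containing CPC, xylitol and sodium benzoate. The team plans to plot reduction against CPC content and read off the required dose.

Build the dose curve with CPC alone, then repeat it with each intended excipient added. Ingredients that inactivate nothing can still suppress an active, and benzoate weakens CPC. The existing mouthwash may therefore point to a needlessly high dose.

Include that mouthwash and a CPC-benzoate mixture at matching concentrations, pH, soil load and contact time. Stop exposure promptly and compare log10(control titer / treated titer). Apply no fixed correction to the old curve, since evidence for the effect is confined to laboratory work on another virus. Confirm the chosen dose in the complete new formula.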